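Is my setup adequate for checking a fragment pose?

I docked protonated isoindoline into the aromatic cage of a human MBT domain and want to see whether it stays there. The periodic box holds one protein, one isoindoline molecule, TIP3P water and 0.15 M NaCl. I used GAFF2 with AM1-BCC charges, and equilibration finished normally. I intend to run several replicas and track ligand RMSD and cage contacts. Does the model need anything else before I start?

Your plan is fine with the standard model.

This molecule can cause trouble when it is used as a cosolvent at around 1 M. With many copies present, the rings can stack despite their positive charges, and the solution fails to mix evenly. The remedy there is a dummy atom at each ring centre that repels only the other dummies. Your box contains a single copy, so it has no other isoindoline to stack with, and such a term would accomplish nothing. Any stacking against the cage residues is part of the binding you want to examine.

Go ahead with replicas started from different velocities. Image the trajectories, align on the protein, and calculate the ligand's heavy-atom RMSD without refitting the ligand. Follow the distances from its nitrogen to the cage ring centres, along with any hydrogen bonds, and view the frames where these change.

If the pose persists across replicas, you can describe it as stable on the simulated timescale. That alone does not establish its affinity.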